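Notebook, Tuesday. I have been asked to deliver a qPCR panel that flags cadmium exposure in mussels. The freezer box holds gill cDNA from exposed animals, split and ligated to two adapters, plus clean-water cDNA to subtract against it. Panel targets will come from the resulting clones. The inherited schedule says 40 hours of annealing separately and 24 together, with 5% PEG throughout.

My panel needs clones, and clones need duplexes with both adapters. Those form only after pooling, but by hour 40 my remaining single strands will barely be annealing. I could end up with nothing to amplify. I'll keep the long incubation for its better subtraction, then pool without denaturing and bring PEG to 15% (2.5 µl of 55% stock into 10 µl) to get pairing going again. The rough 18-hour limit at constant PEG may differ in mussels, so I'll pilot short and long incubations, with and without the addition, before ordering panel primers.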